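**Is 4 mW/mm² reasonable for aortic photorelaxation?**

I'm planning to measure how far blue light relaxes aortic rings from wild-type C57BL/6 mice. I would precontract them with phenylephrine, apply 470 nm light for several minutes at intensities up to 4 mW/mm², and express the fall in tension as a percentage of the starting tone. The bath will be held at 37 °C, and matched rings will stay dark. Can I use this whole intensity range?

Yes, that range suits your question. The case for restricting blue light arises when aortic smooth muscle expresses channelrhodopsin-2 (ChR2) and light is used to contract it for a blocker test. In those rings, several mW/mm² produces almost full force even with L-type calcium channels blocked, which hides drug activity. Minutes of exposure above about 0.1 mW/mm² also raise the pH of cells isolated from such aortas. People running that assay therefore work at around 0.05 mW/mm².

Your mice are wild-type, and both of those artifacts require ChR2. The limit has no bearing on your rings, and adopting it could cut off much of the relaxation curve you want to describe.

Measure irradiance at the position of the tissue, let the phenylephrine contraction settle, and calculate percentage relaxation as 100 × (tone before light − tone during light)/tone before light. Your dark rings will show how much tone fades over the same period without illumination. Go ahead with the full series, up to and including 4 mW/mm².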